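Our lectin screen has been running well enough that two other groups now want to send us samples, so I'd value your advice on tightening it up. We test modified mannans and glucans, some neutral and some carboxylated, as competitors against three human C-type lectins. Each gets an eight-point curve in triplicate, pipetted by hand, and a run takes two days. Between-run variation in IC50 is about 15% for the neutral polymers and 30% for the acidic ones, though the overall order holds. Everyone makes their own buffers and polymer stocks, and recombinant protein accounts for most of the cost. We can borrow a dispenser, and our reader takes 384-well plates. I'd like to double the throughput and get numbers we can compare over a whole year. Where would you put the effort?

I'd standardize the reagents first, then move to 384 wells. The extra scatter with acidic polymers suggests differences in calcium, pH, salt or stock concentration.

1. Make one shared buffer, such as 20 mM HEPES, 150 mM NaCl and 5 mM CaCl2 at pH 7.4. Before fixing the recipe, check one acidic polymer and its neutral parent at 2, 5, 30 and 100 mM calcium, since 5 mM can understate MBL's binding to carboxylated mannan. Other lectins and competition assays may differ, so test each lectin. If the gap narrows, use the lowest level where it plateaus and report that level, adding about 1.2 mM for physiological questions.
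2. Prepare neutralized polymer stocks centrally and freeze single-use aliquots. Check concentration against a matched standard, since water and counterions distort weights.
3. Put a neutral and an acidic reference curve on every plate for each lectin. Report potency relative to the matching reference alongside IC50, and chart the references to catch drift.
4. Reserve a year's supply of each lectin and the coating ligand, overlapping old and new lots when you must change.
5. Use the dispenser for common reagents at 20 to 25 µL per well, which should at least halve protein use. Check its dead volume first, as priming can swallow the saving.
6. Run about six known polymers in both formats on three days. If precision holds, drop to duplicates, since independent repeats tell you more than a third well.

Before accepting samples, give both groups a submission sheet covering amount, salt form and degree of substitution, and ask for desalted material free of EDTA.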